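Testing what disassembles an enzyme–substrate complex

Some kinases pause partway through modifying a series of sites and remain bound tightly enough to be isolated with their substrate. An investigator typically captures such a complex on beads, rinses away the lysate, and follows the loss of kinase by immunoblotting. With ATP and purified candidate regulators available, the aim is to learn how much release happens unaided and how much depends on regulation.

Load the washed complex with ADP and Mg²⁺ before adding ATP or regulators. Phosphate transfer leaves ADP in the active site, and its exit may be the slow, regulated event. Rinsing can remove this nucleotide without separating the proteins. ATP added directly then skips the wait, exaggerating unaided release and concealing regulation.

Incubate the beads with 10 µM ADP in buffer containing 10 mM MgCl₂, keeping an unloaded portion for comparison. Loading is sufficient when longer incubation no longer lowers ATP-only release. With no intervening wash, add buffer, 100 µM ATP, regulators, or both ATP and regulators. Hold the ADP-to-ATP ratio constant, since the two compete. Follow kinase retained per unit of substrate for 15 minutes at 16 °C. The telling pattern is that loading suppresses release by ATP alone and regulators bring it back.

Support for this approach comes from bead assays on a single complex, and establishing faster exchange requires a direct measurement of ADP dissociation. Expect little benefit if catalysis has not occurred or ADP departure is not rate-limiting.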